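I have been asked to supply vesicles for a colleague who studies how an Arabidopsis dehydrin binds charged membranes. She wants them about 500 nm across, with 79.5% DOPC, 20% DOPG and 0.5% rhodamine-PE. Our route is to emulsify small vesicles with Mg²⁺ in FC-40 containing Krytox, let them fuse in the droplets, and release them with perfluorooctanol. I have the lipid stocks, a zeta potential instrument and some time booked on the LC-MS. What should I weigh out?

I should set the starting mix from each lipid's measured retention, which will mean much less than 20% DOPG. Droplet fusion and release keep DOPC and rhodamine-PE only about a third as well as DOPG, possibly because they escape into the oil. Weighing out her ratio could give her over 40% DOPG, and she would be studying a far more negative membrane than she intended.

First I need good fusion. I will use 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, homogenized for three minutes at about 29,000 rpm. A size peak below 200 nm would suggest unfused vesicles, so I would check for too little Krytox and Mg²⁺ or too much lipid.

Then comes the measurement everything depends on. I will run a pilot batch and its starting mix by LC-MS with internal standards. Dividing each lipid's final standardized signal by its initial one, and then by the same ratio for DOPG, gives its relative retention rᵢ. For target fractions tᵢ, I weigh out xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

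For planning, I can take r as 1 for DOPG and one third for the others. That gives 7.7% DOPG, 91.7% DOPC and 0.6% dye. These defaults rest on one formulation and the correction is untested, so I will prepare 6%, 8% and 11% DOPG. I will also count vesicles, since less DOPG may lower the yield.

Finally, I will repeat the LC-MS on the products and compare their zeta potentials with extruded standards of known DOPG content in the same buffer. LC-MS decides which batch she gets, because leftover Krytox or Mg²⁺ could shift zeta potential. I must also warn her that rhodamine fluorescence calibrated on the starting vesicles would understate DOPG about threefold.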